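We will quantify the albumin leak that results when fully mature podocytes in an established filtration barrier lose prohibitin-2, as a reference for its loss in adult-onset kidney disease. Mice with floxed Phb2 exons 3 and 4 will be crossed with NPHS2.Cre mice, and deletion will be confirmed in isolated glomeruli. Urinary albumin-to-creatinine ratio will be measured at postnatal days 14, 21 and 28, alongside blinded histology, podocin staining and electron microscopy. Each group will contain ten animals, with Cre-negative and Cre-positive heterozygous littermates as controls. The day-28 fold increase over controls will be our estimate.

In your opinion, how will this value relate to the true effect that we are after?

I start by lining up the clocks. NPHS2.Cre switches on as podocytes differentiate at the capillary loop stage, from roughly embryonic day 14–15. Mouse nephrons keep forming for a few days after birth, and glomeruli mature over roughly three weeks. If existing prohibitin-2 decays over days to a week or so, podocytes will run short while still building their foot processes. The target, however, is loss after that construction is finished.

Could normal findings at day 14 rescue the comparison? They would argue against gross malformation, and I think a mitochondrial protein this fundamental is probably needed in adult podocytes too. But they would not make the size of the leak transferable. Body mass rises roughly tenfold between birth and day 28, and non-dividing podocytes must enlarge to cover expanding capillaries. Growth both dilutes the remaining protein and raises demand, whereas adult cells face mostly maintenance. Neither control group separates these effects, since neither undergoes complete loss in adulthood.

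I also wonder whether the readout will still track the initial defect. By day 28, the earliest podocytes have lacked the gene for over four weeks. The ratio may then reflect podocyte loss, scarring, saturated tubular albumin uptake and reduced creatinine excretion from poor growth. It is also divided by a small, age-dependent control value. Together these could plausibly shift the fold increase severalfold.

I therefore expect the day-28 value to measure juvenile disease after prenatal deletion, and probably to overstate the leak at a comparable interval after adult loss. Adults may eventually leak heavily too, so no correction factor can be assigned without testing. I would use an inducible podocyte driver, such as podocin-CreERT2, at 8–12 weeks, confirm protein loss, and follow albumin-to-creatinine ratios weekly against baseline and tamoxifen-treated controls.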